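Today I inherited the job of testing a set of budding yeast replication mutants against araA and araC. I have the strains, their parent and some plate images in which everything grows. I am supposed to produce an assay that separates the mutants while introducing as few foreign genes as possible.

My instinct is to borrow a transporter and one kinase, but which step actually needs help? If I leave thiamine, adenine, uracil and leucine out of defined medium, enough drug gets in. What remains deficient is the first phosphorylation, and deoxycytidine kinase alone could shortchange araA. I will therefore spend my two genes on human adenosine kinase and human deoxycytidine kinase, using suitably prototrophic strains on that medium. The evidence covers only W303, so I will first titrate both drugs against my engineered parent, an engineered Pol δ proofreading mutant and kinase-free cells.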